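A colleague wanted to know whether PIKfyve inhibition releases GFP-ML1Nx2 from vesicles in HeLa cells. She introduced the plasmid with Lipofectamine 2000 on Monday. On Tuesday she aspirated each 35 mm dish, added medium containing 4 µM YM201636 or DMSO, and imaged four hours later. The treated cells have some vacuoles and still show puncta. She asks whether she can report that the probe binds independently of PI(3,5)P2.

That conclusion has to wait, because the cells may have received less than 4 µM. YM201636 can precipitate readily with transfection reagents, and a single aspiration leaves residue. An overnight gap has not been shown to help. Her vacuoles cannot vouch for the dose, since even 100 nM causes mild vacuolation in HeLa cells over four hours.

She should repeat the experiment, washing every dish, controls included, at least three times before dosing. For each wash, she should add about 2 mL of warm, drug-free complete medium, rock, and aspirate without letting the cells dry. The inhibitor should be diluted in fresh medium that has never touched reagent.

After dosing and before imaging, she should look for particles absent from the transfected DMSO dish. She should also compare vacuolation in mock-transfected and untransfected cells given the same drug medium. Particles or a weaker mock response call for extra washes before extra drug, as three is a precaution based on bench observation. If puncta survive these checks, apilimod offers a second test of this disputed probe.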